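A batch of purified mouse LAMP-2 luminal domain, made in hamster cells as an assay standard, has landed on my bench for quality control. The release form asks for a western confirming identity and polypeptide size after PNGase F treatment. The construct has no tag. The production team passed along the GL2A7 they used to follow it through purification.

I should get an antibody validated on the deglycosylated luminal domain of mouse LAMP-2 before running this test. GL2A7 will probably show nothing after PNGase F, making good material look degraded. A tail antibody won't help because this construct has no tail. The evidence is scant, comes from lysates and is mixed across labs, so I'll check both antibodies against digested and mock-treated portions of our batch. If the replacement alone detects the smaller product, I'll take the size from that band and record the GL2A7 blank as lost recognition.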